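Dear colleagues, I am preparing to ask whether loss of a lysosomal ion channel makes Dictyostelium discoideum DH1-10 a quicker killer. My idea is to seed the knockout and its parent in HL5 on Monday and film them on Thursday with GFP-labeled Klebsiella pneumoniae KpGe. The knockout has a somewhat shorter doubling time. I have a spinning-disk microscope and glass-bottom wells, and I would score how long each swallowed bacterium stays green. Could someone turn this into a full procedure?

Harvest by cell count, because a fixed schedule will leave your knockout denser than its parent. DH1-10 grown in HL5 to 2–5 × 10⁶ cells/mL puts out KpGe fluorescence with a half-life of roughly fifteen minutes, where you would expect a few minutes from sparse cells. A mismatch could cancel the gain you want to see, and a very quick parent could obscure it too.

Start with the parent alone, grown to about 7 × 10⁵ and 3 × 10⁶/mL for the same day. Load equal numbers with the same bacterial suspension, time about 30 bacteria each, count uptake per amoeba, and do it all once more. Stay sparse if those cells are already slow. Go dense if only dense cells are slow and their feeding holds up. If both are quick, or dense cells eat poorly, try sparse cells with closer frames and more events.

For the dense version, bring both lines to the same density within 2–5 × 10⁶/mL and write down the counts. Wash amoebae and bacteria in pH 6 phosphate buffer containing 100 mM sorbitol. Settle the bacteria for 5 minutes, then add one amoeba for every three. Collect five planes, 3 µm apart, every 30 seconds for two hours. Track about 30 bacteria per line in eight independent experiments, always with the parent, and verify comparable uptake.

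Plot Kaplan–Meier curves from engulfment, censoring anything still green when tracking stops. Within each experiment, divide the parent's area under the curve over 0–75 minutes by the knockout's and multiply by 100. Scores above 100 mean quicker destruction at that density, and experiments are your replicates.

A student on the thread asked, "Do we actually know why those cultures take so long?"

The expert replied, "The cause isn't settled. Growing dense is the best guess, but differences in stocks or assay conditions could play a part. You can choose a baseline without the explanation, so start the two parent flasks and let their timings decide."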